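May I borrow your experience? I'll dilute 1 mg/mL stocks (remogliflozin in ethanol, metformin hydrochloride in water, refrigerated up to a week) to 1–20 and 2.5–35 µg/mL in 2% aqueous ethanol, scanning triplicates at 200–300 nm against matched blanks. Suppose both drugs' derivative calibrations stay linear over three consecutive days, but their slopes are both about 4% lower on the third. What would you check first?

Let's start with the pattern. Both lines remain straight and fall by the same fraction, so we want something that multiplies both responses by 0.96.

Could the stocks have degraded? Metformin hydrochloride is very stable in water. Remogliflozin, if supplied as the etabonate, has a hydrolysable carbonate, but cold ethanol and a few hours in near-neutral water are mild conditions, and hydrolysis would largely preserve its chromophore. We would need two unrelated compounds in different solvents to lose equal signal on the same day, which is unlikely.

What about stock handling? Pipetting cold ethanol delivers roughly 2% extra drug, but the effect in water is only about 0.2%. Evaporation would raise the slope, mainly for remogliflozin. Neither gives us a matched fall.

So we check the shared measurement and dilution steps first, starting with an overlay of the raw spectra. If absorbances are unchanged, we look at derivative interval, smoothing and scaling. If they are also 4% lower, we weigh water from the shared pipette, confirm the flasks and dilution scheme, and read a stable absorbance reference. A common volume or settings change is likeliest, and freshly weighed stocks are the follow-up if those checks pass.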